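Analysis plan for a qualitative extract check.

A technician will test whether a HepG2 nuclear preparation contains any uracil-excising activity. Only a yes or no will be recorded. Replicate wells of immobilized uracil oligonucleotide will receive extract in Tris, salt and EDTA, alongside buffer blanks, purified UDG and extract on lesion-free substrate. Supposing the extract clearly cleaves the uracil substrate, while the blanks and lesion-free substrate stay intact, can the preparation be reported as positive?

The customary analysis takes cleavage above the controls at face value, which can badly understate the activity of a crude extract. Without competitor DNA, HepG2 nuclear extract blocks uracil removal from surface-bound substrate, increasingly so at high loads, even when purified UDG performs well. A negative result, or any estimate of amount, would therefore require an assay with 1 µg/ml herring sperm DNA in samples and standards.

Here the question is only whether activity exists, and the outcome under consideration is clear cleavage. The block lowers the signal and cannot create uracil-specific cutting, so it gives no reason to doubt a positive.

The technician will verify that purified UDG worked, that replicate extract wells show cleavage clearly beyond the scatter of the blanks, and that lesion-free substrate survived the same extract load. The blanks exclude spontaneous substrate breakdown, and the lesion-free wells exclude general nuclease activity. When those conditions are met, the preparation will be recorded as positive, with no repeat in competitor.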